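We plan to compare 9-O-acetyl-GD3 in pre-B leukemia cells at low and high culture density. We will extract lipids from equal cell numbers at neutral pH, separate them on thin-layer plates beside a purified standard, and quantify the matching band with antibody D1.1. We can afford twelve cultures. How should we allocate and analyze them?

You are using an antibody against a small feature to measure a whole molecule. That misleads when other molecules bear the feature and carry it through processing into the measurement. In lysates of these cells, D1.1 detects numerous proteins even after SDS-PAGE, including bands near 75 and 100 kDa, the latter attributed to sialylated nucleolin. Whole-cell staining therefore can't be credited to the ganglioside alone.

Your signal, however, comes from an extracted lipid that migrates with the standard, and proteins won't travel to that position. Read the band as the ganglioside. Grow six independent pairs of cultures, run each pair on one plate within the standard's linear range, and analyze the paired log ratios.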